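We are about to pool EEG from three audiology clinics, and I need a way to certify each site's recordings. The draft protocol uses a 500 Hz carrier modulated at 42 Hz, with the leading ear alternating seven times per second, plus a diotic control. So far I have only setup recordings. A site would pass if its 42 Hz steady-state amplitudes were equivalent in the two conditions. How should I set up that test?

Testing equivalence at 42 Hz is the natural choice, but a flawless clinic could fail. The switching response's sixth harmonic shares that bin and may inflate it, even though isolated phase changes can suppress the envelope response. Longer recordings cannot separate them.

Modulate at 84 Hz, where the harmonics have largely died away, and run your paired equivalence test there. Evidence across montages is thin, so have each clinic confirm that switching leaves no peaks at 77 and 91 Hz. If peaks remain, certify on nonharmonic noise and artifact rejection rates.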